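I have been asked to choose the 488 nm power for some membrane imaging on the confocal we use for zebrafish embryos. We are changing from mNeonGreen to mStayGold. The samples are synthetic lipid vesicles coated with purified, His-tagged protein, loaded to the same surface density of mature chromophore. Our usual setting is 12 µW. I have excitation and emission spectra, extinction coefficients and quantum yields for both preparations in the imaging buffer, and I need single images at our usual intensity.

My first thought is whether those optical values will predict the signal. They can mislead when an animal has to make the protein. In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, mStayGold only equals mNeonGreen at 488 nm, while StayGold-E138D gives about half as much and mBaoJin also falls short. Their benefit there is slower bleaching, and power has to come from brightness measured against a co-injected red reference.

My vesicles, however, carry purified protein at matched densities of mature chromophore. Nothing has to be translated, folded or maintained by a cell, and the optical values were measured in this very buffer. The ordinary calculation applies.

For each protein, I will multiply the extinction coefficient at 488 nm by the quantum yield and by the fraction of emission our detector collects. Dividing the mStayGold product by the mNeonGreen product gives the relative brightness. Below saturation, my new setting is 12 µW divided by that number. I will enter it, leave the detector settings alone and take the images.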